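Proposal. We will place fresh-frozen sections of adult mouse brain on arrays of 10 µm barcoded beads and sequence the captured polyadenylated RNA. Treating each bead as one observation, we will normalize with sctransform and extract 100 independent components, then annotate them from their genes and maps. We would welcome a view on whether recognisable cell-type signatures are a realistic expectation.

Review. Such small observations gave me pause, because finding sets of covarying features requires enough signal within each one. In imaging data limited to a few hundred genes, 10 µm bins can reduce components to single genes, probably through sparsity. There, one starts at 40 µm and chooses the width by counting contributors.

Your beads, however, sample the whole transcriptome, and independent component analysis does work on 10 µm beads with data of that breadth. The lower limit for targeted panels gives no reason to pool them. Multigene signatures are a reasonable expectation, so analyse the beads individually and annotate as proposed.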